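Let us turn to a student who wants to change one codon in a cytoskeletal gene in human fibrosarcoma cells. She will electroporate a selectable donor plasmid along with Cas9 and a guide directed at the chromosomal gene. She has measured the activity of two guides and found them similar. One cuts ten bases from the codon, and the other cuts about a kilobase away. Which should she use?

You might remember that an edit can be lost when it sits close to a cut. That concern arises when the donor is opened within its homology region and recombines with an unbroken chromosome. In that arrangement, it can pay to leave about a kilobase between cut and edit, and to have the donor cleaved after it enters the cell.

But look at which molecule she is cutting. Her break is in the chromosome, and the donor serves as a repair template. Repair copies information most reliably near the break, so the chance of acquiring the new codon falls with distance. She should make the usual choice and take the guide ten bases away.

She then builds the donor with homology on both sides and includes a silent change that stops Cas9 from cutting either the donor or the repaired allele. She electroporates, isolates clones, amplifies the locus with primers outside the homology arms and sequences it. She needs neither extra spacing nor an I-SceI step.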